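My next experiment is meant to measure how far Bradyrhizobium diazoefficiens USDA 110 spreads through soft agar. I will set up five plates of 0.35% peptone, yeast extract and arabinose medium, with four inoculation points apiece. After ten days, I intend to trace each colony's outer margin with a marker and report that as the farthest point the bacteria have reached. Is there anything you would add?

Take viable counts from the clear agar beyond your tracing. On such plates it holds about 10⁷ CFU/ml at 4 mm out, probably from swimming cells, and the clear centre holds about 10⁸ CFU/ml. Your marker line will underestimate the spread.

Sample at roughly 16, 8, 4 and 2 mm, heading inward with fresh tips. Plate dilutions beside an uninoculated blank and a spiked recovery control, and count after five days. Go farther out if the outermost sample is positive. With good recovery, report the detectable limit as lying between the last populated position and the first that matches the blank.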